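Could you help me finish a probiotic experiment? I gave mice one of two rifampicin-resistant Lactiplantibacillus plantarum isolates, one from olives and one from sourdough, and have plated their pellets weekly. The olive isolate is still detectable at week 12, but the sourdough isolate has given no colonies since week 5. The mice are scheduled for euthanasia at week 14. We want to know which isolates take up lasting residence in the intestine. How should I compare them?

Keep the sourdough group until week 14 and culture their gut contents. Pellets measure shedding, and a strain missing from them for two months can still live inside, sometimes at ten to a hundred times the fecal detection limit.

Take a last pellet from every mouse in both groups. At necropsy, empty the proximal small intestine, ileum, cecum and colon into separate tubes, using clean instruments for each. Weigh, homogenize, dilute and spread the contents on your rifampicin agar.

CFU/g equals colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Entering one colony gives that sample's detection limit. Compare the isolates by load and fraction of positive mice within each segment.

Where a negative pellet accompanies a positive segment, verify the colonies by strain-specific PCR and report carriage without detectable shedding. Where all segments are blank, report the isolate as undetected at those sites and limits.

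Evidence for hidden carriage is narrow and comes from enterobacteria, so these paired samples are your test of whether it occurs in lactobacilli.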